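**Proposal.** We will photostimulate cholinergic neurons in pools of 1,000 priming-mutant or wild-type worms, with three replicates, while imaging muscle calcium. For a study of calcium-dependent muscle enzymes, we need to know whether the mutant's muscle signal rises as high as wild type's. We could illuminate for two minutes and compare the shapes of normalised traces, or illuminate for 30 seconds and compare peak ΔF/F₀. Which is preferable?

**Review.** A full downstream response can conceal a depleted source. Cells with very little of the receptor US28 still signal strongly, probably because that little nearly saturates the pathway. Similarly, priming mutants can reach normal calcium peaks, probably through more excitable muscle, and betray their defect by fatiguing earlier.

That produces a wrong answer only when the peak is taken as evidence about release. Your question concerns the height of the muscle signal itself. If compensation brings it up to normal, then normal is the correct answer, however little transmitter was involved.

Take the second option, since normalising would erase the quantity you want. Record a baseline, illuminate for 30 seconds, subtract the blue-light offset, and report the difference in peak ΔF/F₀ with its confidence interval.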